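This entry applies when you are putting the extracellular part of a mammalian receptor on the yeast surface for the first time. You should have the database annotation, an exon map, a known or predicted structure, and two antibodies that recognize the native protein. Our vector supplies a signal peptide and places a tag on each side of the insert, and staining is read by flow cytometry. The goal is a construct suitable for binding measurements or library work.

The usual approach is to clone the entire annotated extracellular region, but that annotation describes topology and can extend beyond the fold. A short hydrophobic stretch beside the membrane, like a retained native signal peptide, can strongly lower both tags and nearly abolish conformational binding. The probable cause is aggregation and retention of the whole fusion inside the cell.

1. Flag hydrophobic residues outside the fold at both ends, using exon junctions as candidate cut points. Keep structural cysteines, needed epitopes and anything belonging to the fold. Omit the native signal peptide, since the vector has one.
2. Build versions with and without each suspect segment, and compare them in three independent inductions. This step matters most, because the evidence comes from one protein and the mechanism is untested.
3. Set voltages with a separate, well-displayed control, since untrimmed constructs may be very dim. Measure the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibodies for folding.
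4. Divide each geometric mean fluorescence by that of the trimmed construct. A fall in both tags means poorer display, and a larger fall in binding suggests poorer folding too. Losing only the C-terminal tag suggests truncation.
5. Heat displaying cells for ten minutes at about 45 to 75 °C, cool them, and stain. Binding should fall if the antibodies report folding.
6. Carry forward the construct with the best conformational binding and display.
7. If it displays well but binds weakly, the fold may also be unstable. Mutagenize the trimmed gene at about three nucleotide changes per copy, and sort for binding relative to display so that abundance alone is not rewarded.
8. Check hits with an antibody unused in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein, because brighter staining alone does not prove stability.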